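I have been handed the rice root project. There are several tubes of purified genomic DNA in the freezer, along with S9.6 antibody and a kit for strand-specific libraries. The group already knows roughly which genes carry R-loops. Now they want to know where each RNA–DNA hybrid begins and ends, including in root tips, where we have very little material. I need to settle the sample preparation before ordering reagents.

A sequenced fragment ends wherever the DNA was broken, so its end marks an R-loop boundary only if something cut at the junction and spared the hybrid. Restriction enzymes would mostly give me the positions of their own sites. S1 tempts me because it cuts readily opposite nicks, but it can shift boundaries and give less faithful strand-specific maps, and I cannot count on a brief digest to fix that. I need mung bean nuclease, which removes the displaced strand and cuts the junction while leaving hybrids largely intact.

1. I will digest the DNA with 5 U in 100 µl overnight at 37 °C.
2. I will purify it with phenol-chloroform and sonicate to about 250 bp.
3. I will immunoprecipitate with S9.6, make a single-stranded DNA library and sequence it.
4. I will call boundaries from pileups of read starts, since sonication adds random ends.

For root tips, I will digest for two hours, attach the first adapter before immunoprecipitation and extend on the beads. DNA from 10,000 cells should show nearly all reference peaks, but I should expect to miss about a third with 1,000 cells and over half with 100.

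I need three checks. RNase H pretreatment must erase the signal. A parallel restriction library should show the same loci and strands, with my nuclease peaks usually shorter and far less often ending within 5 bp of a restriction site. Finally, I will digest 10 ng of a synthetic half R-loop with 20 U for ten minutes at 37 °C, pull it down and sequence it. Reads should start at its known junction.

The genomic dose comes from TaKaRa enzyme on Arabidopsis DNA, so I will titrate around 5 U for sharp edges without lost peaks. Evidence for near-single-base accuracy is thin, both maps depend on S9.6, and my edges will be averages across cells.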